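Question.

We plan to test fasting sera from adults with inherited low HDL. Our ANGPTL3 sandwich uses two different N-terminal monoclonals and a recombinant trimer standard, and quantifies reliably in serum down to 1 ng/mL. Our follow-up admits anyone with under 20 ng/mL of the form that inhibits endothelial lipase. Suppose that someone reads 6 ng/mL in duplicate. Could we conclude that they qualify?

Best answer. You're using a total to judge one component, which can mislead when other things add to the signal. In stool fermentations, for instance, acids carried in with digested food get counted as microbial products.

Here the addition would be full-length monomer, which appears to make up most serum ANGPTL3 and to be inactive against this lipase. Your sandwich counts it along with trimers, so it overstates the active pool. Anyone needing the actual trimer concentration would use one monoclonal for both capture and detection.

But you only need a ceiling. Monomer may well supply most of that 6 ng/mL, and removing its contribution could only take the figure further below 20. The reading is also comfortably within your working range. Run the ordinary sandwich as planned, report the value as total ANGPTL3, and admit that person.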